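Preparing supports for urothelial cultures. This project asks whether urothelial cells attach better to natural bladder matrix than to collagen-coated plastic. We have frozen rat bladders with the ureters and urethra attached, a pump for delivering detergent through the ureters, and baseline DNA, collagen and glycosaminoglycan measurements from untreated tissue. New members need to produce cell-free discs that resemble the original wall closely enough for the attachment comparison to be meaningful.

These bladders can empty only through the urethra, so pumping will inflate them.

1. Cut away the apex before starting. Inflation leaves two to three times more DNA and costs half or more of the collagen and glycosaminoglycans, changing the surface your cells meet.
2. Feed both ureters at 3 ml/min, enlarging the outlet if liquid collects, because the benefit depends on free drainage.
3. Check DNA, matrix content and thickness against untreated wall before punching discs, because the supporting evidence is thin.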